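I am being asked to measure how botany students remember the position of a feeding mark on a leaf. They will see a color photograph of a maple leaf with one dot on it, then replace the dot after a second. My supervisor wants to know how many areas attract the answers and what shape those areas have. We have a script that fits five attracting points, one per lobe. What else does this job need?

That script will return five points whatever the students do, so it cannot answer the question. When people pass remembered positions along, graded clusters form. On simple shapes these lie toward edges and vertices and outnumber the classic prototypes, and in natural scenes even 20 prototypes describe them poorly.

That is known for static grayscale images. It isn't established for my color leaf, so I should try serial reproduction alongside the script.

I'll start about 500 chains at uniformly random positions, with one second of viewing, a one-second wait and a randomly shifted image for the response. Each answer becomes the dot for someone new to that chain. After about 20 iterations, I'll confirm that the distribution has settled and smooth the final positions, trying the Gaussian width used for scenes, 0.04 of image size. Any count will carry that width and the viewing time.

I'll build the prototype fit from equally many responses on the same leaf, then collect fresh single reproductions. Whether their errors better follow the fit's directions or rising density will decide which description my supervisor gets.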